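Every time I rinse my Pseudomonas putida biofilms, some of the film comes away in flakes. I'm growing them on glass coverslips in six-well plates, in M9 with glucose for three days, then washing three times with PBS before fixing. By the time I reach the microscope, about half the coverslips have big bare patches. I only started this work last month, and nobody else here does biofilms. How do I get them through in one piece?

Your biofilms are probably too old. P. putida lets go when it runs out of carbon, so after three days even careful rinsing can strip it. This is a common problem, and I'd change these things, in order of importance.

1. Harvest at about 24 hours. If you need three days, gently replace most of the medium once or twice daily.
2. Keep the film submerged, because a passing air-liquid boundary peels cells off. Leave about 1 mL in the well and pipette slowly against the wall, without vacuum.
3. Fix before the main washes. Do one gentle exchange with PBS, add formaldehyde to 4% final in a fume hood, leave for 20–30 minutes, then exchange twice more.
4. Check that your M9 contains 0.1 mM calcium chloride, which some recipes omit and which supports the adhesin LapA.

Next run, compare 24, 48 and 72 hours with old and new washing, using three coverslips each. Look at them before rinsing, ideally on an inverted microscope. Patches already present mean dispersal or poor attachment, while patches appearing afterwards mean handling.

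If young films still lift, use poly-L-lysine-coated coverslips for all samples, or grow them in glass-bottomed dishes and image in place. When mounting coverslips, add a spacer so you don't crush the film.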